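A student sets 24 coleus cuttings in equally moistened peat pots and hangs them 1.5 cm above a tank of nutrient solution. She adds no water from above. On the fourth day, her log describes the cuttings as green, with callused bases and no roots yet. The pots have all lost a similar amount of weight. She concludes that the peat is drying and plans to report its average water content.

Suspended peat can stay above 70% water by volume when as few as three roots cling together and wick solution across a 1–2 cm gap.

**1. Could that be happening here?**

No. Wicking requires a continuous root bridge to the liquid, and these cuttings have no roots.

**2. Is her conclusion sound?**

Yes. Water is evaporating without being replaced, as the falling weights show.

**3. What should she report?**

She should oven-dry sample pots, calculate 100 × grams lost / pot volume in cubic centimetres, and report the mean percentage and spread.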